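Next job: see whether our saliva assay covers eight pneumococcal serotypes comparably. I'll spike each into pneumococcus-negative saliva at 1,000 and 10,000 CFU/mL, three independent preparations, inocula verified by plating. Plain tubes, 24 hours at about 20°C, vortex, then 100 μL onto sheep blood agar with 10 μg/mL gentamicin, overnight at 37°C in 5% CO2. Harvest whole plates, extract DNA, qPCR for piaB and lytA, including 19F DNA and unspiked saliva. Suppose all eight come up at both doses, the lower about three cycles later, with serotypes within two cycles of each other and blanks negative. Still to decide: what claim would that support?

If your claim of comparable coverage turned out to be wrong, I would look first at the day in unpreserved saliva. Your inoculum counts come before it and the 19F DNA tests only the PCR, so neither sees pneumococci dying or being outgrown. But you plate the equivalent of only about 100 CFU at the lower dose, and severe losses would produce dropouts or very late signals. Instead, every serotype appears, and the three-cycle gap is close to the 3.3 expected for a tenfold dilution. Residual DNA from so few dead cells would give a marginal signal at best. Moderate loss shared by all strains could go unseen, but it would not undo comparable detection.

The other place I would look is the overnight culture, where growth to a plateau could make poor and good survivors look alike. That would also flatten the difference between doses, however, and yours is preserved. The readout is still responding to input, so a large hidden disadvantage for one serotype is unlikely.

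You could therefore claim that the whole culture-enriched qPCR workflow detects the tested strains of all eight serotypes at 1,000 and 10,000 CFU/mL in spiked saliva held for 24 hours at about 20°C, with broadly comparable signals. Give the two-cycle spread, which is roughly fourfold in recovered target, as your meaning of comparable. The claim applies to those strains, doses and conditions, and does not establish equal detection limits below 1,000 CFU/mL or unchanged viability during storage.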